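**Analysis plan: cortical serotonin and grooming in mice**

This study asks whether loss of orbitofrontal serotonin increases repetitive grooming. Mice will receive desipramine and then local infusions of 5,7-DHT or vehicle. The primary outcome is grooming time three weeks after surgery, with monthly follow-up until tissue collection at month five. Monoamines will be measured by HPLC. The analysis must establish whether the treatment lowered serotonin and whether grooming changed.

Depletion will be tested in a satellite cohort, with identical surgery and its own shams, collected at week three. Month-five tissue is unsuitable because local infusion largely spares serotonin cell bodies. In rats, an early orbitofrontal loss of roughly 80% can vanish by about three months, although medial prefrontal recovery is only partial. That guidance is thinly supported and may not hold in mice, so a pilot will estimate timing, deficit and variance.

Each satellite group will contain 16 × (SD/difference)² + 1 mice, rounded up and increased for attrition, using the pilot's week-three estimates. This provides approximately 80% power at a two-sided alpha of 0.05.

Raw serotonin, dopamine and noradrenaline concentrations will be tested against shams. Adjacent cortex will be analyzed likewise and will not serve as an internal control, since its serotonin can rise.

Terminal values may be near sham and will describe recovery without determining exclusions. Late null effects on grooming will be reported as compatible with recovery. The satellite results will validate the procedure without confirming individual lesions in the behavioral mice.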